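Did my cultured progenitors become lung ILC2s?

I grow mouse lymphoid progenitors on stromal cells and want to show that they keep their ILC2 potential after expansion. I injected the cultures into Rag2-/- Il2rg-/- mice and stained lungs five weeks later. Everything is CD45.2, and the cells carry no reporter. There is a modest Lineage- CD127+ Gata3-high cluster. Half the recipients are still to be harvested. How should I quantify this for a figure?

Stain uninjected hosts beside your remaining recipients, with ST2 and CD25 added to the panel. Despite its ILC-deficient reputation, this strain can harbor a few Lineage- CD127+ lung cells, including Gata3-high ones. Your CD45 stain cannot separate them from the graft, so you might see that cluster even if every injected cell had died. The resident cells express neither ST2 nor CD25, which gives you a way to exclude them.

Take controls from the same colony and give them whatever conditioning the recipients had. This background turns up in some labs and not in others, so only your own mice can tell you its size.

Gate on Lineage- CD127+ Gata3-high RORγt- cells, then on ST2+ CD25+. Make sure the last gate is practically blank in uninjected mice, and use recipients of fresh wild-type marrow to show that it captures real ILC2s. Plot cells per lung and frequency for every group.

A clear rise over the uninjected mice supports retained potential. A cluster with Gata3 alone leaves the question open, and you would need labeled cultures to trace it.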